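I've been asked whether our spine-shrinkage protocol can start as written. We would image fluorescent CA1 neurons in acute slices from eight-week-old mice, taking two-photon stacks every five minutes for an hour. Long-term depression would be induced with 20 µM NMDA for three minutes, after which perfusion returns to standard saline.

I notice that nothing actively stops the stimulus. Wherever a drug clears slowly and its action feeds back to strengthen itself, stopping the supply may leave the response running.

For us, that probably means NMDA remaining in the slice while depolarization keeps its receptors clear of magnesium. Whatever the mechanism, some neurons in this preparation stay depolarized for good after this dose and a simple wash. Without an electrode, I could score an injured dendrite's spine loss as plasticity. Discarding ugly dendrites might instead select for resistant cells.

So I'll amend it before we start. The saline gets 1.3 mM magnesium and 1 mM ascorbate. A third, primed line will deliver the antagonist APV at 100 µM for five minutes, arriving as NMDA delivery ends, which still allows depression. Controls get APV alone. I'll also patch a few pilot cells to see that their voltage recovers.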